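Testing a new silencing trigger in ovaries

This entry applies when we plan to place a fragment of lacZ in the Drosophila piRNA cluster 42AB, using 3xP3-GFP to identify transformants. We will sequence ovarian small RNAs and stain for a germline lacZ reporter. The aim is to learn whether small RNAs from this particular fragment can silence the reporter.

1. Put loxP sites on both sides of the marker so that it can be removed. In cluster 38C1, a retained 3xP3-DsRed hides a Responder insert's weakening of SD-Mad meiotic drive, although the insert's small RNAs are overexpressed. Whether GFP at 42AB does likewise is unsettled, but removal is the place to start.
2. Cross to Cre and establish two or three independent excision lines, because the crosses can change the background.
3. Verify marker loss and insert retention by PCR. Loss of fluorescence says nothing about whether the fragment survived.
4. Stain the excised lines, the marked allele and a Cre-exposed parental chromosome in one matched background. This checks whether the marker matters here.
5. Include a marker-free empty insertion, since inserting DNA may lower the cluster's own output.
6. Sequence ovaries of the stained genotypes to record the dose. Read counts alone cannot validate a negative stain.

Keep the marked allele for routine staining only if it matches its excised version. Decide whether the fragment silences from the marker-free lines.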